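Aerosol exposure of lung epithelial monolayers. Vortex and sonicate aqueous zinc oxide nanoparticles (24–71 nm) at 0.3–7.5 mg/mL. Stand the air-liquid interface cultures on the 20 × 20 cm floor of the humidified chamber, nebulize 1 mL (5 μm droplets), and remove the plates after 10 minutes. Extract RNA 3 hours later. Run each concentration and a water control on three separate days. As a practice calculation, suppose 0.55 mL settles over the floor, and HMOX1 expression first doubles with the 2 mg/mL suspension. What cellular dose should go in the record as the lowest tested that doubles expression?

Your deposited mass is 0.55 mL × 2 mg/mL, or 1.1 mg, spread over 400 cm². Since HMOX1 responds to the stress each cell experiences, that average could mislead if a few cells received concentrated spots while most received nothing. However, a 5 μm droplet holds about 65 fL, so roughly eight billion land, or about 20 per 100 μm² of cell surface. Together they amount to a liquid layer about 14 μm deep. They will overlap and merge in the humid chamber, leaving modest differences between cells.

Nebulized water and handling could also stress the cells, but your water control receives both. Without a zinc oxide effect, expression should stay at that control's level. Dissolved zinc may well drive much of the induction, which affects the mechanism you can claim but leaves the deposited mass unchanged.

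Record about 2.8 μg ZnO/cm² (2.75 by calculation) as the lowest tested dose that doubles HMOX1 relative to water at 3 hours. Describe it as deposited dose, assuming even settling and droplets at the suspension's concentration, since uptake wasn't measured. The actual doubling threshold lies between this and your next lower dose.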